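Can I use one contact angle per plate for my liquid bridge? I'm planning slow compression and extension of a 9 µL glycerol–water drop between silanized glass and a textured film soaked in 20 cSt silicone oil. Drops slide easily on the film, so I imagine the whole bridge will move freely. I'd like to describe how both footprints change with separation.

One angle works for the infused film, which does most of the sliding, but not for the glass. Oil reaches the glass along the bridge without making it slippery. That edge barely moves, while its angle varies steadily over a wider range than between oil-free plates, with no advancing or receding plateaus. Dry angles therefore fall short too. Direct measurement captures this, though its predictive advantage over dry angles remains untested. Film the bridge with oil present, and plot angle and contact radius against separation for each end individually.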